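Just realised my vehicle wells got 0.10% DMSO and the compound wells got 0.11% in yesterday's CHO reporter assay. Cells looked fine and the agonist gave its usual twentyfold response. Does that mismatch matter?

No, a difference of 0.01 percentage points is very unlikely to matter. CHO cells generally tolerate around 0.1% DMSO well, and effects on reporters usually become a concern nearer 0.5 to 1%. With healthy cells and your usual twentyfold response, I'd keep the data, note the actual concentrations and analyse as planned.

Next time, make your dilution series in neat DMSO and dilute each point, plus a DMSO blank, identically into medium so that they match automatically.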